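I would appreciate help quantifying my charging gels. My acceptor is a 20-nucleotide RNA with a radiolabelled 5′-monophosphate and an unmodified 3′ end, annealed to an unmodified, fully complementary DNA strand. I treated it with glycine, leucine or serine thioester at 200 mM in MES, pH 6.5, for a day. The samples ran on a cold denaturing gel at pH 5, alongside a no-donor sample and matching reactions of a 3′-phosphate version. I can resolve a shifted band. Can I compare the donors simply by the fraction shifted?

Divide the shifted band's signal by the sum of shifted and unshifted signals in each lane, just as you propose. That fraction is the appropriate measure for this substrate.

A 5′-monophosphate causes trouble when a single nucleotide such as AMP is used to represent an RNA end. There the highly charged phosphate sits on the same sugar as the diol and strongly reduces acylation, probably by raising its pKa, so the plain nucleoside is the better model. Your monophosphate is at the opposite end of a 20-residue strand. The reacting sugar is attached through an ordinary phosphodiester, so you need neither a different acceptor nor a correction.

1. Use an unsaturated exposure, draw consistent boxes around the bands and subtract local background before taking the ratio.
2. Inspect the no-donor lane at the product position. Any signal there is unrelated to charging, so subtract its fraction as a blank.
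3. Examine the 3′-phosphate reactions. They should contain almost no product, since the duplex suppresses reaction at internal 2′-hydroxyls. If they are clean, assign the shift in your main samples to the terminal diol. If they are not, check the annealing first.
4. Compare samples with the same incubation time and handling. Keep them cold and near pH 5 until loading, because hydrolysis lowers the apparent yield.
5. Repeat the reactions independently and report each donor's mean and spread. Treat differences within that spread as unresolved. This chemistry has given mixed results in different labs, so rely on your own repeats and blocked-end controls to confirm that it behaves as expected.

Report the values as terminal charging of this duplex after one day at pH 6.5. If you later introduce an overhang or a catalytic fold, measure again, since either can change the yield.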